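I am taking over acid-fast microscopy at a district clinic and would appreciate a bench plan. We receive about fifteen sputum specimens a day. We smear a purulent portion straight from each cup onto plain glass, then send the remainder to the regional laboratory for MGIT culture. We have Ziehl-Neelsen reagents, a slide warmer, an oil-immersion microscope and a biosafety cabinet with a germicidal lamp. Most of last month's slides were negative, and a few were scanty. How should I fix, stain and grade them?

Use ordinary heat fixation and Ziehl-Neelsen staining. An additional fixation step matters for smears of liquid culture, where heated albumin holds the bacilli poorly and UV-C makes it an effective adhesive. Your slides are made directly from sputum, whose mucus and cellular material anchor the smear, and only the remainder goes into broth. Keep them out from under the germicidal lamp, since UV can weaken acid-fast staining.

1. Label a clean slide. In the cabinet, spread the purulent material evenly over about 1 by 2 cm.
2. Let it air-dry completely.
3. Fix it on the warmer at 65°C for 2 hours. Continue to treat it as potentially infectious.
4. Cover it with carbol fuchsin, heat until it steams, and leave it for at least 5 minutes without boiling or drying. Rinse gently.
5. Decolorize with 3% acid-alcohol for about 3 minutes, then rinse. Repeat briefly if the smear remains red.
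6. Counterstain with methylene blue for about 1 minute, rinse, and air-dry without blotting.
7. Read a known positive and a known negative slide stained in the same batch. Repeat the batch if either fails.
8. Examine patient slides at 1,000× under oil, covering at least 100 fields before reporting that no acid-fast bacilli were seen.
9. Report the exact count for 1–9 bacilli per 100 fields. Assign 1+ for 10–99 per 100 fields, 2+ for 1–10 per field across 50 fields, and 3+ for more than 10 per field across 20 fields.

A majority of negative slides is normal in a diagnostic clinic. Direct microscopy needs several thousand bacilli per milliliter, so a negative smear does not exclude disease, and a positive one does not identify the species. Continue sending specimens for culture, and save the slides for routine blinded rechecking.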